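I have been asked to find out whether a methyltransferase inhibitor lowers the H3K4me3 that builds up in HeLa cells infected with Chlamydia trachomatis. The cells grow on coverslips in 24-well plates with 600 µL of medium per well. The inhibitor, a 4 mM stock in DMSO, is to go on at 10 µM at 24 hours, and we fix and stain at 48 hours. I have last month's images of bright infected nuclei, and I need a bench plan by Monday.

My first instinct is to aspirate and add fresh medium containing inhibitor or DMSO. But feeding at 24 hours by itself partly suppresses the hypermethylation seen at 48 hours. Inhibitor against DMSO would still be a fair comparison, yet I would have less phenotype to inhibit, and with every well fed, nothing on the plate would tell me. So the old medium stays, and some infected wells get left completely alone.

1. I will set up inhibitor, DMSO, untouched and fresh-medium-only wells, each infected and mock-infected. Triplicates make 24 wells. Seeding density, volume and feeding times will be the same in every repeat.

2. The stock volume is well volume × final concentration / (stock concentration − final concentration). That gives 600 × 10 / (4,000 − 10), or 1.5 µL.

3. At 24 hours I will take about 100 µL from each inhibitor well, mix in the stock, return it to the same well and rock the plate. DMSO wells get identical handling. Only the fresh-medium wells are fed. If the inhibitor turns out to need a full exchange, I will exchange the DMSO wells too and still keep the untouched ones.

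4. At 48 hours I will measure individual nuclei, masking out inclusions because they also take up DAPI. Only some infected cells respond, so I will report intensities and the percentage above twice the mean of uninfected nuclei in the same condition.

5. I will first confirm hypermethylation in untouched infected wells. Comparing these with fed wells shows what feeding costs, and comparing them with DMSO wells shows whether my dosing preserved the signal. Then I can judge inhibitor against DMSO.

6. I will quantify inclusion fluorescence too, since slowing the bacteria could lower the mark indirectly.

Fresh medium may restore iron and α-ketoglutarate to the demethylases, but that is unproven. The advantage of dosing into old medium is also an inference, which step 5 lets me check.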